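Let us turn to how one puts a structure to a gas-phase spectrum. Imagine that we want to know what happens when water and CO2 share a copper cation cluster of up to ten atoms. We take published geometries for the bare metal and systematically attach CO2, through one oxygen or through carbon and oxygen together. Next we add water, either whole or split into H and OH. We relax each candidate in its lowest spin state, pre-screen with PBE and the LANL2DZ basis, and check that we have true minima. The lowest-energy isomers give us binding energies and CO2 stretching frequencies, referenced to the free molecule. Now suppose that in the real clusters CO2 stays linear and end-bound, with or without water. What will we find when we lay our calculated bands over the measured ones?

The real binding motif enters your search at the start, since you attach CO2 through one oxygen, so the first question is whether it could be lost during ranking. PBE tends to favour charge transfer, and LANL2DZ lacks polarization functions on carbon and oxygen, so bent, activated CO2 may look too stable. If it won, you would predict a stretch many hundreds of wavenumbers too low. But bending requires the metal to donate electrons, which a small copper cation does reluctantly, while end-on binding benefits directly from the charge. The linear form should survive the screen, and any close contest can be settled with a polarized basis. The lowest spin state is also appropriate for these copper clusters.

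Next, water could end up in a different form in the calculation than in the experiment. Splitting into H and OH may be energetically favourable at some sizes, even though a barrier keeps it intact in cold clusters. Your lowest isomer would then have the wrong water structure. However, its CO2 would still most likely sit end-on at a positive copper site, with the stretch moved by roughly ten or twenty wavenumbers. That limits detailed isomer assignment without confusing linear and bent CO2.

Finally, the raw harmonic frequency could be wrong by a hundred wavenumbers or more at this level. Bound linear CO2 closely resembles the free molecule, so referencing to free CO2 calculated the same way cancels most of that error.

You should find good overall agreement. Both calculated and measured asymmetric stretches should lie slightly above the free value of 2349 cm−1, roughly at 2350–2390 cm−1, with the shift generally shrinking as the cluster grows and changing only modestly with water. Expect residual differences of roughly 10–20 cm−1. The match will support linear, end-bound CO2, while deciding whether the water is intact is better left to its bending and O–H stretching bands.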